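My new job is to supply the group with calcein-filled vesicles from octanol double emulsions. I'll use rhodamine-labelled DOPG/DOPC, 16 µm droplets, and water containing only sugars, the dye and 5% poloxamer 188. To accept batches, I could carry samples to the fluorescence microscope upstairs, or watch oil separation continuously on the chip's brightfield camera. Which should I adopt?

One method sees the product, while the other mainly sees what it sheds. Shed material is poor evidence if the product can also release it by falling apart.

Mine could. With no glycerol present, 5% poloxamer can pop vesicles as the oil comes off. The camera would show free octanol either way, and I'd hand out failed batches. Some labs have no such losses and others lose nearly all, with no known explanation, so I need to see for myself.

I'll take a small first batch upstairs and count red rings with green interiors. If I get loose oil in a green haze instead, I'll try 0.1% w/v poloxamer outside and 0.02% inside. If caps then refuse to leave, I'll borrow one setup's salt-free fixes: confined flow at roughly 1 mm/s, richer or more negatively charged lipid, and finally a minute at 2,000 × g.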